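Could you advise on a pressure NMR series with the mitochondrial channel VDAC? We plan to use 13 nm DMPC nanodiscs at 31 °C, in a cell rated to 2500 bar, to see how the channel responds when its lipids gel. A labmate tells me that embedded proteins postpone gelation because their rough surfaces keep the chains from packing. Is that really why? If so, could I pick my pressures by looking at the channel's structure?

Roughness is one possible explanation, and the protein's hydrophobic thickness is another. Neither has been demonstrated, so inspecting the structure won't give you a pressure. The delay itself is real for the small barrel OmpX, which adds about 600 bar to the midpoint in 10 nm DMPC discs at 25–35 °C. With a different protein in a larger disc, take that as a reason to measure your own boundary.

Prepare VDAC discs and matching empty ones. Starting with both fluid at 31 °C, take a one-dimensional proton spectrum every 100 bar, allowing 15 minutes at each step. Plot the acyl-chain intensity and look for a sigmoidal fall, whose inflection is the midpoint. A steady slope alone is not evidence of gelation. If there is no inflection, repeat at a lower temperature when the signals stay strong, or at a higher one when they are weak from the outset.

If the two midpoints agree, use the empty-disc value at that temperature. If they differ, place your channel spectra on either side of the drop in the VDAC discs.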